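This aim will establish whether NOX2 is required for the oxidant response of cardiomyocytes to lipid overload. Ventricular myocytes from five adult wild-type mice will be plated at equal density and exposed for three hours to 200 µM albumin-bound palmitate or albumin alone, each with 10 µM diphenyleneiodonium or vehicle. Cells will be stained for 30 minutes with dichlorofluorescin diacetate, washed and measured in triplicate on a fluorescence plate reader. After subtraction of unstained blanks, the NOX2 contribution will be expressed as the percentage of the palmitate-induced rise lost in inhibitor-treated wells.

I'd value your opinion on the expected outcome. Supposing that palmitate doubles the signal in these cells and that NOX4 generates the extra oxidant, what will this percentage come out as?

The percentage will come out at roughly 100%, even though the true NOX2 contribution in this scenario is zero. The aim would wrongly conclude that NOX2 is required.

The deciding question is whether diphenyleneiodonium can tell NOX2 from NOX4, and it cannot. It reacts with reduced flavin centres, and both enzymes pass electrons from NADPH through FAD. A concentration of 10 µM for three hours is ample to inhibit both almost completely. It also inhibits other flavoenzymes, including mitochondrial complex I, nitric oxide synthases and xanthine oxidase.

To illustrate, set the albumin signal at 100 and the palmitate signal at 200. With NOX4 blocked, palmitate adds almost nothing, so both inhibitor-treated groups read about the same. Nearly the whole 100-unit rise is lost, and the calculation assigns it to NOX2. If the inhibitor also lowers the baseline, say to 80, comparing the inhibited palmitate wells with untreated albumin wells would give 120%. Using the albumin-plus-inhibitor wells corrects that baseline shift, but does nothing to identify the enzyme. Unstained blanks and additional mice cannot help either, because a response driven by NOX2 would give the same result as one driven by NOX4.

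As written, the experiment can show only that the rise is sensitive to diphenyleneiodonium, consistent with dependence on a flavoenzyme. To test NOX2, compare the palmitate response in myocytes from NOX2-deficient mice and wild-type littermates. The peptide inhibitor gp91ds-tat, with a scrambled control, would be a useful second approach. If NOX4 is the source, the doubling should survive both of those interventions and disappear with NOX4 deletion or effective knockdown.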